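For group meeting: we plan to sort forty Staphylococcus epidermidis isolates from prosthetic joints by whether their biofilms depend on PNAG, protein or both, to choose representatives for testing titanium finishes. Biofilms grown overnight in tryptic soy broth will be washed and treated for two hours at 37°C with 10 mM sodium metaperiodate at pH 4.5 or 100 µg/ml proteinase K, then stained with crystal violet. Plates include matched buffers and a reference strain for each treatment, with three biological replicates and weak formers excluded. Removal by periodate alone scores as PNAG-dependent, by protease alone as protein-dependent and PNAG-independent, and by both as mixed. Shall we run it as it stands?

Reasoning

Matched buffers cover detachment by acidity or washing, and excluding weak formers keeps staining noise manageable. Proteinase K removal is reasonable evidence that protein matters. My concern is whether resistance to periodate really means independence from PNAG.

Periodate cleaves between neighbouring hydroxyl-bearing carbons, which in PNAG are C3 and C4. The backbone runs through 1,6 linkages, so opening the ring there need not sever the chain. The reaction also creates aldehydes, which can react with amines on proteins and on deacetylated PNAG. An oxidised matrix could therefore stay attached, or even become crosslinked, and still take up crystal violet, although labs report mixed results and some find no periodate resistance.

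That would distort the categories. An isolate needing both components could come off only with protease and be labelled PNAG-independent, while one relying mainly on PNAG might resist both treatments. Would the reference strain warn me? It shows that the reagent removes that particular biofilm, but clinical isolates differ in thickness, protein content and deacetylation. Replicates would simply repeat the error. Periodate also oxidises other sugars and some amino acids, so even successful removal is not specific.

I can't predict how many of the forty would be misassigned, but I think the risk is substantial, and it would carry straight into the choice of titanium test strains. I would change the screen before running it, replacing periodate with dispersin B, which hydrolyses the PNAG backbone, and keeping the proteinase K arm. I would confirm the enzyme's activity on a known PNAG-dependent strain against its own buffer, then assign categories from the two enzymes.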